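A microbiologist naturally assumes that more antibiotic in an agar well will clear a wider circle of bacteria. With a greasy peptide, however, the circle can widen and then disappear altogether as the dose rises. The cause is unknown. The general point is that, for poorly soluble or sticky materials, the heaviest loading may be the least revealing.

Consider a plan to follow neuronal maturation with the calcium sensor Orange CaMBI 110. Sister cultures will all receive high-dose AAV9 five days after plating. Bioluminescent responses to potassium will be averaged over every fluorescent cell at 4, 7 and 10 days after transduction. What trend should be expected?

Each neuron is a well whose dose keeps increasing, since older cultures have had longer to accumulate sensor. The peptide suggests no mechanism, but warns that the later readings could fall. Such a decline would be mistaken for a developmental loss of calcium entry.

A decline is indeed likely. When overexpressed, this sensor gathers into puncta, possibly through cross-linking. The affected cells fluoresce, and so enter the average, but they yield little bioluminescence and no response. Limited observations place widespread aggregation as early as day 5.

Vary the age at transduction instead, aiming to record every group four days afterwards. Because the window may move with age, inspect each group daily from day 3. Average only cells classed as diffuse before their responses are seen, and give the excluded fraction at each age.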